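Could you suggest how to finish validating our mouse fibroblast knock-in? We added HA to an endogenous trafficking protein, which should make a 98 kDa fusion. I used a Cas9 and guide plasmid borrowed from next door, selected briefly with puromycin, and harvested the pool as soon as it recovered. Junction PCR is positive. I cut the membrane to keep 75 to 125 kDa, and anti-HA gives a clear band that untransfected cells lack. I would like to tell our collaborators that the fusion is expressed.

Announcing expression now could credit your protein with a band that belongs to Cas9. Some editing plasmids put HA on the nuclease, and untransfected cells lack both it and your fusion. Junction PCR shows integration but cannot identify a band.

In Plasmodium, 3xHA-Cas9 from pDC2-type plasmids can outlast brief selection and give bands near 168 and 95 kDa. The smaller is presumed to be a fragment. Evidence for that is limited, and your construct may behave differently in fibroblasts, so test it directly.

1. Get the borrowed plasmid's map. If Cas9 has no HA tag, this concern ends and your untransfected control is suitable.
2. If it has HA, make the control that matters most. Transfect the same cells with that plasmid but no repair template, then select and harvest on the same schedule.
3. Load equal amounts of untransfected, Cas9-only and knock-in lysate from similarly grown cultures. Run the gel far enough to separate proteins a few kilodaltons apart.
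4. Probe the membrane uncut, because your strip left out full-length Cas9. Confirm that the control shows it at roughly 160 to 170 kDa. Without that band, a blank at 95 kDa means nothing.
5. Accept a band as your fusion only if both controls lack it. One shared with the Cas9-only lane probably comes from the nuclease. Full-length Cas9 in the knock-in lane is a warning, although your fusion may be there too, perhaps just above a fragment.
6. If doubt remains, probe with anti-Cas9 and test for retained plasmid by PCR. The antibody may miss a fragment that lacks its epitope, so a negative result at 95 kDa does not clear the band.
7. If the bands overlap, use an antibody against the trafficking protein, change its tag, or isolate a clone and verify that it is free of Cas9.

Write to your collaborators once the band has passed these checks.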